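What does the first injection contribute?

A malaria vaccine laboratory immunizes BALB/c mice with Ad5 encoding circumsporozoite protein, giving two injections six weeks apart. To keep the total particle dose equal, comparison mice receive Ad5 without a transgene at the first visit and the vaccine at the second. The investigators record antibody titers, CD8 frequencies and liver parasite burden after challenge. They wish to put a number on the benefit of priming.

Include mice given buffer and then vaccine, and measure the prime's benefit against them: subtract their mean log titer from that of the twice-vaccinated mice. Transgene-free Ad5 induces immunity to the carrier, usually reducing or erasing later antibody and CD8 responses, so using it as the reference tends to flatter the prime. Occasionally antibodies increase instead, as with fiber-displayed epitopes. Because laboratories disagree, check the vector's effect locally. Calculate vector-first minus buffer-first separately for antibodies, T cells and parasite burden, each with a two-sided confidence interval.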